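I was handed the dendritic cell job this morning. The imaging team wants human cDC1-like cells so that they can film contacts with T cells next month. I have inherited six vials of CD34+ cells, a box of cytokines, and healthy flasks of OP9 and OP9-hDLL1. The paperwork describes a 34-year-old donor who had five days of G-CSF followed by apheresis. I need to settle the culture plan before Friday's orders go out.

Most people would start with cytokine expansion and then move the cells onto OP9/OP9-hDLL1. Is there any reason I shouldn't? That sequence can falter with non-mobilized adult blood, where I would instead plate immediately on irradiated human marrow mesenchymal stromal cells and OP9-hDLL1 at 3:1. But my donor received G-CSF. These are mobilized progenitors, which the standard protocol was built for, so I will expand and differentiate as usual and order no extra stroma. Experience varies among labs, so I will check growth and XCR1+CLEC9A+ yield from one vial first.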